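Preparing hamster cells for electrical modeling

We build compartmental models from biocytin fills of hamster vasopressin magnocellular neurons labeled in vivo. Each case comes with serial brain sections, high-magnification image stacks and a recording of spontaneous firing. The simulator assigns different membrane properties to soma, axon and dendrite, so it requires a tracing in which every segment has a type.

1. Trace every outgrowth of the soma and proximal dendrites fully before typing it. Limited rat evidence suggests that several can be axon-like, so choosing just one could misassign membrane properties. Hamsters need checking individually.
2. Mark long untapering fibers and richly branched, thin beaded arbors as axon-like. Do not rely on swellings alone, since dendrites also have them.
3. Look past myelinated bundles, because label can resume. Record bridged gaps as inferred.
4. Count independent origins, collaterals and uncertain beaded processes separately, and model the uncertain ones both ways to see whether they matter.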